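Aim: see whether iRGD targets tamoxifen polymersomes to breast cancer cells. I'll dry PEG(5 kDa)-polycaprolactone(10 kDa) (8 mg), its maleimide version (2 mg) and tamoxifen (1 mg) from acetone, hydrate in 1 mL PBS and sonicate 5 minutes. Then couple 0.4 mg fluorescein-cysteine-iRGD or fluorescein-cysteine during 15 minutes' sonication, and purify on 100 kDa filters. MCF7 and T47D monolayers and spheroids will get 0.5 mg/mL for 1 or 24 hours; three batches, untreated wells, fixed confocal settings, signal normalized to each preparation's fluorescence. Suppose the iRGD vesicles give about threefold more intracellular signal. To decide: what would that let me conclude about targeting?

Let's put rough numbers on the coupling. We have 130 nmol of maleimide against 270 nmol of peptide or 800 nmol of fluorescein-cysteine. Both labels are in excess, thiols react within minutes, and free label passes through the filter. Normalization handles the remaining brightness difference.

Could the peptide change the vesicles enough to triple uptake? Even complete coupling adds only about 2% to the polymer mass, placing a small peptide on a 5 kDa PEG chain. The polycaprolactone sets the membrane structure, and both preparations get the same sonication. We would need a substantial size shift or aggregation, which is unlikely and easily checked by light scattering.

Tamoxifen could reach roughly 130 µM if fully retained, enough to injure cells if much escapes. However, both arms carry it, and much should stay in the polymer, so it mainly makes the one-hour comparison cleaner than the 24-hour one.

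We can therefore conclude that iRGD increases vesicle uptake about threefold in these cells, supporting peptide-mediated targeting in vitro. Attributing that to integrins or neuropilin-1 would take competition or receptor blocking, and claiming cancer selectivity would take non-malignant cells.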